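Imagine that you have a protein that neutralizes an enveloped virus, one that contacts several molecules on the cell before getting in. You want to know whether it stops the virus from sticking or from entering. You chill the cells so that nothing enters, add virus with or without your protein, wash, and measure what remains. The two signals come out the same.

What have you learned? Only that binding in the cold survives. The ice that prevented entry may also have prevented firm receptor engagement, leaving you to measure the initial tether. Your protein could still cost warm cells half their virus.

So before you say "post-attachment," run the experiment at 37°C too. Let pretreated virus meet warm cells for twenty minutes, change to medium with the same treatment, wait a hundred minutes, and fix.

Then ask two questions. First, how many particles does each cell hold, on it or in it? Treated over control is A. Second, what fraction got through? With capsid and envelope in different colors, those are the capsids missing the envelope color. Treated over control is P. Multiply them, and you have approximate relative capsid delivery.

A low A suggests that attachment suffers after all. A normal A with a low P supports your penetration block. You can have both defects.

We have little evidence on how general this is, and degradation can mimic poor retention, so look at early time points as well.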